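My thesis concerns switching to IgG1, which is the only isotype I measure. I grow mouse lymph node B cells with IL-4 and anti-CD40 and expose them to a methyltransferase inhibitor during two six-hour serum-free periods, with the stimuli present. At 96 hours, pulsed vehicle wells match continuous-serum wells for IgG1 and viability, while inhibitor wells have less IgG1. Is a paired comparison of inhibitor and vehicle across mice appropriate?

**Best answer:** It is. Brief serum withdrawal becomes a problem in these cultures when the outcome is IgE, which relies on support from glucocorticoids in FBS. An IgE experiment would call for replacing the steroid during those periods.

You are measuring IgG1, which changes very little under this schedule, as your continuous-serum control confirms. Keep your medium as it is and run the paired analysis, with one inhibitor value and one pulsed vehicle value per mouse. Give the mean difference and its confidence interval, and state your conclusion for IgG1.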